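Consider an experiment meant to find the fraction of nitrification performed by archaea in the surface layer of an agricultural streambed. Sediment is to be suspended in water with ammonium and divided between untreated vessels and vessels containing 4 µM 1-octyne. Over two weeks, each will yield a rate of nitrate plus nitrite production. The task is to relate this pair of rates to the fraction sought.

Scale the untreated rate to one, with archaea supplying a and bacteria supplying 1 − a. Assume for now that nothing grows and that archaea are unaffected by octyne. If a fraction f of bacterial activity survives treatment, the ratio of treated to untreated rates is

R = a + f(1 − a).

Rearranging gives a = (R − f)/(1 − f). The customary reading, a = R, requires f to be zero. Otherwise R is only a ceiling. A ratio of one half, for instance, could mean equal shares, or no archaeal activity and half-inhibited bacteria.

In shallow stream slurries, that requirement fails. Bacteria multiply and nitrate accumulates under this dose even when it is resupplied, so R overstates a.

Since the rates cannot reveal f, observe the bacteria directly by measuring their amoA copies before and after incubation in each treatment. This tests inhibition without supplying a numerical f. With no growth anywhere, prolong the experiment. With growth in untreated vessels alone, take a as approximately R, leaving comammox unassigned. With growth and nitrate production in treated vessels, publish R as the fraction of "octyne-resistant nitrification".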